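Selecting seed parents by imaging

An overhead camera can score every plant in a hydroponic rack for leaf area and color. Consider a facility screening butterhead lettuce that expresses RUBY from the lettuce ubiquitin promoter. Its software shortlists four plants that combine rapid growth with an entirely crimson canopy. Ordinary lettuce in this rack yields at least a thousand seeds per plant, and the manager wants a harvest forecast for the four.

Base the forecast on color, and allow 0–50 selfed seeds each, or about 200 in total at best. Uniformly red RUBY lettuce appears to be largely male sterile even when growth is fast and pollen is yellow, so leaf area misleads. Grow staggered wild-type plants alongside, and wipe their pollen onto the selected plants' stigmas from the first flower onward. Tag those heads and harvest after about two weeks, expecting tens of progeny per line. If thousands are required, use the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator.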